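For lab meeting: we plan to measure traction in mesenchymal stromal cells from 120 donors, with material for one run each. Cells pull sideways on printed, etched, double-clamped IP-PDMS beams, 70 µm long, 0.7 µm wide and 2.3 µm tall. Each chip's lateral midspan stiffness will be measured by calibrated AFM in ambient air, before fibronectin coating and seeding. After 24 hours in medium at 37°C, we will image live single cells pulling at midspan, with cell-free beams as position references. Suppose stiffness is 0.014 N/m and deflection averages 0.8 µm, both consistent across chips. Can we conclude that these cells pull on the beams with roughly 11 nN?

Multiplying 0.014 N/m by 0.8 µm gives 11.2 nN, provided the stiffness measured in air still applies in culture. Loading position and direction match the calibration, and cell-free beams account for drift. Whether the stiffness transfers depends on what produces it.

For a double-clamped beam in pure bending, midspan stiffness is 192EI/L³. For sideways motion, I is 2.3 × 0.7³/12, or 0.066 µm⁴. Taking a recalled modulus of about 15 MPa for IP-PDMS gives roughly 0.0006 N/m, some 25 times below the measured value. Bending alone would require a modulus near 380 MPa or a beam almost three times wider. Etching might stiffen the surface, but a more natural explanation is axial tension left by shrinkage during fabrication.

Treating the beam as a taut string, with stiffness 4T/L, gives a tension near 0.25 µN, corresponding to about 1% strain. A deflection of 0.8 µm adds only about 0.03% strain, so nonlinear stretching would be minor in that state. However, the stiffness then depends mostly on a very small prestretch. With thermal expansion typical of silicones, warming to 37°C could remove roughly a third to a half of it. Linear swelling of a fraction of a percent, or stress relaxation over 24 hours, could remove much of the rest. Agreement across chips would not reveal this, because all would shift together, and reference beams could lose most of their tension while remaining straight.

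The 11 nN conclusion is therefore not yet supported, and it could be a severalfold overestimate. Before any single-use donor material is committed, lateral stiffness should be measured on spare coated chips after 24 hours in medium at 37°C, while still immersed and over the working deflection range. That calibration should be the basis for converting deflection to force.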